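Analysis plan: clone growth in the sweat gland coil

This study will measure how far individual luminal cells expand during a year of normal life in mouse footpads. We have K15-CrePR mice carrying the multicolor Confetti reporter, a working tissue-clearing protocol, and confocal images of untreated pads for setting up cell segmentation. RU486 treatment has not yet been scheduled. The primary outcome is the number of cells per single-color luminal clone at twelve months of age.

The conventional design induces adults, so that labeling starts in a finished gland. Its flaw is that K15 promoter activity appears to broaden as sweat glands mature. Adult induction marks myoepithelial cells as well as luminal cells, even with a two-day pulse. Because myoepithelial cells divide slowly and persist for months, they could inflate the count of single-cell clones. One lying beside a luminal cell of the same color could also be misread as its descendant.

We will therefore label during gland morphogenesis and reach twelve months by lengthening the chase.

1. Pups will receive RU486 daily from postnatal day 5 (P5) through P9, at a dose piloted for tolerance and sparse labeling. Vehicle controls will come from separately housed litters.
2. Baseline paws will be collected at P22 and stained for luminal K8 and myoepithelial smooth muscle actin. These will also supply starting clone sizes.
3. For each mouse, we will use confocal stacks to divide labeled myoepithelial cells by all labeled coil cells. The study will proceed if this fraction is near zero and luminal labeling clearly exceeds that in controls. Otherwise, we will lower the dose within the same window or validate another luminal driver.
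4. Induced littermates will receive no more RU486. They will be collected at twelve months with age-matched vehicle controls, since leaky recombination could mark either layer over that time.
5. We will compare endpoint clones with baseline clones, scoring coil, duct and epidermis separately. A change of fate will be considered only if myoepithelial labeling exceeds what initial contamination and leak could explain.

The age effect is inferred across separate studies, and results vary among laboratories. Our pilot will therefore include adult-induced Confetti mice, in which we expect both layers to be marked. We will not substitute a later pup window, because the transition between P9 and P21 is unmapped.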